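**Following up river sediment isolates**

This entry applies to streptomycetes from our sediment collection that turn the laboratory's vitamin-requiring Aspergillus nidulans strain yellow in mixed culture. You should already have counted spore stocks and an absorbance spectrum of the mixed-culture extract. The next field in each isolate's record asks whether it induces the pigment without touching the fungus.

1. **Pour base agar with no added carbon or nitrogen.** Use 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. This step matters most because it keeps the fungus sparse. Even standard minimal agar gives dense growth that barely colours, possibly because each cell receives too little inducer.

2. **Cut two opposing 15 mm wells.** Prepare several spacings, since no optimum is established.

3. **Fill each well with its own medium to keep feeding local.** The fungus gets Aspergillus minimal agar with 1% glucose, 10 mM nitrate and its vitamins. The bacterium gets M79 agar, containing 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre, at pH 7.2.

4. **Apply 1 µL of spores per plug.** Use 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium. The small volume stays on the plug.

5. **Include a fungus-only plate.** This detects starvation pigment. Never enrich the base to prevent it, because dense growth would return.

6. **Incubate at 30°C for about seven days.** Score yellow that precedes contact and appears only on the side facing the bacterium. If it is weak, reduce fungal density before recording a negative.

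7. **Exclude unseen hyphal contact.** On a small plate, replace the bacterium with 10 µL of sterile-filtered supernatant from a seven-day culture. Expect paler colour.

8. **Verify the chemistry, because colour is a proxy.** Extract 1 cm squares from across both colonies, each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Compare absorbance at 400 nm with orsellinic and lecanoric acid by LC-MS.

The layout's advantage is a qualitative finding from one pairing, with density and nutrient effects unresolved. Check it against uniform minimal plates, and draw no conclusions about signalling in sediment.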